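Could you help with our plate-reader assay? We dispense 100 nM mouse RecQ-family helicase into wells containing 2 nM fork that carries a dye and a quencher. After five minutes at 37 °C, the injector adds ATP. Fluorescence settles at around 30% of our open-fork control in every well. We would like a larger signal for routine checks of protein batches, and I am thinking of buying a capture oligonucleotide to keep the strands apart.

First, try injecting the DNA instead. Letting a helicase sit on DNA before ATP arrives can cost about half the yield, and a capture strand may also trap your enzyme.

Keep half the wells as they are. In the rest, warm enzyme with ATP and magnesium for the same five minutes, then add fork, keeping all final concentrations equal. Compare plateaus and rates, and adopt the better order for every batch. Only one yeast enzyme supports this so far, so let your plate decide. If nothing changes, pursue reannealing, enzyme decay and ATP exhaustion.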